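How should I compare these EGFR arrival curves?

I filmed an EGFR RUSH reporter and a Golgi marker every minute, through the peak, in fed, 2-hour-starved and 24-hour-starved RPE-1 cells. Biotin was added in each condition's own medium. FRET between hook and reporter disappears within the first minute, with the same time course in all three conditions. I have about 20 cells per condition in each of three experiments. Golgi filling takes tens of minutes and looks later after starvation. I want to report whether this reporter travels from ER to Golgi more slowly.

Fit a Golgi arrival half-time for each cell and compare conditions using the movies you already have.

Arrival times can mislead when a treatment slows biotin uptake or unhooking, because late release then passes for slow transport. That possibility is what calls for a second release mechanism and an untriggered endogenous cargo. Your FRET readout shows that the reporter leaves its hook equally quickly in every condition, and your question concerns this one cargo, so the ordinary RUSH analysis is appropriate.

1. Draw the Golgi mask from the marker channel in every frame. Include all the pieces, because starvation fragments the organelle and a single perinuclear region could miss some of the signal.
2. Subtract background and measure reporter intensity G within the mask. Set time zero at biotin addition.
3. Take Gbaseline from the starting signal and Gmax from the peak. Calculate (G − Gbaseline)/(Gmax − Gbaseline), keeping frames up to the peak, since departure from the Golgi dominates afterwards.
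4. Fit that rise to 1 − exp(−kt) and inspect the residuals. If they show an initial delay, use 1 − exp(−k(t − lag)) after the lag and zero before it.
5. Calculate the half-time as ln(2)/k. If you fitted a lag, report it too, since the time from biotin addition to half-maximum is then lag + ln(2)/k.
6. Summarize the cells within each experiment, and calculate starved-to-fed ratios separately for 2 and 24 hours. Give confidence intervals using the three experiments as your independent replicates.

A half-time ratio above one, with an interval that excludes one, supports saying that this duration of starvation slows ER-to-Golgi transport of your EGFR reporter in RPE-1 cells. Show the FRET traces beside the arrival curves, and word the conclusion for that cargo.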